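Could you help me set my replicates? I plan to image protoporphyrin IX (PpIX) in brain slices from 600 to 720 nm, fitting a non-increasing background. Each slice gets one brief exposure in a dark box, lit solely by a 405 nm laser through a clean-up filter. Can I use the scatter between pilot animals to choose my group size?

Bleaching is the usual worry, but one brief exposure gives it little opportunity. What catches my eye is that you dictate the background's direction. When such a rule is wrong, the fit passes its error to the adjustable terms, which could distort your pilot estimates.

That requires something that makes the background climb. In lamp-lit surgical microscopes, white light slips through the blue filter and can outweigh tissue autofluorescence, so the slope must be allowed either sign. Your box contains no lamp, and the filtered laser supplies no red light to reflect. The background left is autofluorescence, which falls across this window.

Keep your fit, average the slices within each animal, and calculate group size from the standard deviation between animals.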